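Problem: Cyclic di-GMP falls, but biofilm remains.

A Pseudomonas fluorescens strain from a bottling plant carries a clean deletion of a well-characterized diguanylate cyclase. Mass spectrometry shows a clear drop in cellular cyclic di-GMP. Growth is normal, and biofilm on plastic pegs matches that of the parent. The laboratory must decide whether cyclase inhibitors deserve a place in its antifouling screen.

The usual response is to reject the target, which wrongly assumes that the biggest producer controls the phenotype. A cyclase that barely affects the total could govern attachment. Polyphosphate kinases can divide this way: in Acinetobacter baumannii, PPK1B loss depletes the product, but PPK1A loss is what weakens biofilm.

Find every cyclase by protein similarity. Assay biofilm in a mutant of each, including those with normal cyclic di-GMP, and try combined mutants if none differs. Confirm hits by complementation. Laboratories report mixed outcomes, so verify this in your strain before rejecting the family.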